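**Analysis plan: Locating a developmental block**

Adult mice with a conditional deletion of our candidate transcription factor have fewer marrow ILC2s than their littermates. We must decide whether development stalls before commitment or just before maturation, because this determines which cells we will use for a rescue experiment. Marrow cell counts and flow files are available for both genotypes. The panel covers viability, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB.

Count every precursor stage without an α4β7 gate before assigning the block. Because α4β7 decreases as IL17RB is acquired, a buildup of late precursors would lie largely outside the conventional progenitor gate. We could then overlook a maturation defect and attempt rescue at the wrong stage.

We will select live Lin⁻ CD127⁺ CD135⁻ singlets, tally ST2⁺ ILC2s separately, and divide the ST2⁻ IL18Rα⁺ fraction. IL18Rα is retained across commitment and lost only after ST2 induction, so its absence cannot define committed precursors. PD-1⁺ IL17RB⁻ cells will be scored as uncommitted, double-positive cells as early committed, and PD-1⁻ IL17RB⁺ cells as late committed.

For each mouse, we will multiply each population's fraction of live singlets by the viable marrow count. Accumulating late precursors alongside reduced ILC2s would favor a maturation block. Depletion of both committed stages with preserved progenitors would suggest an earlier defect.

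These assignments are provisional, since support for the sequence is limited and the deletion could alter marker expression. We will check developmental potential by culturing sorted fractions from both genotypes.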